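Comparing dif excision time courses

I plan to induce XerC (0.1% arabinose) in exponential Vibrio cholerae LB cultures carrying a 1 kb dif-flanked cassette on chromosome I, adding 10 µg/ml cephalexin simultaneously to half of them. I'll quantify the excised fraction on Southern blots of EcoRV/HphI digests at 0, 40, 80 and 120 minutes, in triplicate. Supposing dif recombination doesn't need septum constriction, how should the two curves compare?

If constriction isn't needed, the curves should be close, with the excised fraction starting near zero and rising at a similar rate in both halves. Cephalexin inhibits FtsI and so blocks constriction, but FtsK, which activates XerCD, is recruited earlier and can still assemble at division sites.

What could undo this is the drug killing the cells, which would stall excision for an unrelated reason. That would have to happen early and in a large share of the population. At this modest dose, the main effect expected over two hours is filamentation, with cells continuing to make protein and replicate DNA. Your readout also helps, because it is the ratio of excised to total cassette DNA. A filament that would later fail to form a colony still contributes, and recovering less DNA doesn't itself lower that ratio. Any late lysis would mostly affect the 120-minute sample, after the earlier points had established the rate.

The straightforward prediction holds, so expect the two curves to rise together and roughly overlap, within the scatter of your triplicates.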